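A hematology technician would naturally assume that gentle mixing keeps blood fit for counting. I read, though, that platelets in citrate tubes clump as they rotate, so that after a few hours a normal count can look low. The patient appears to lack something that was there at collection.

A drug analyst might likewise trust a plasma extract that retains nearly all its radioactive label. Yet a fragile metabolite can vanish during lengthy preparation, probably by becoming another labeled compound. In both cases, I notice, a change in the container gets attributed to the body.

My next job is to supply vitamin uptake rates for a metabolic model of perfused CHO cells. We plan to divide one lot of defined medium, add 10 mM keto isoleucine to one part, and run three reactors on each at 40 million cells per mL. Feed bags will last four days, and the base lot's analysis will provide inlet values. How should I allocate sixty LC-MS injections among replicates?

My bags, like those tubes, hold ingredients that may react while I assume nothing is happening. The chemistry differs, but anything that disappears there will be credited to the cells. Replicating the outlets would only make that overestimate more precise.

The analogy can't tell me which nutrient to watch. It happens that 10 mM keto isoleucine can lower riboflavin by something like two thirds, probably through degradation, whereas thiamine holds its level despite forming adducts. Unlike the technician, I can't rely on speed, since the deficit can appear in fresh medium and its rate is unknown. The figure is also too rough to use as a correction.

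So the feeds get injections first. I'll measure riboflavin in both finished media, against a labeled standard, when bags are connected and on day four. In triplicate, that takes twelve injections. Another twelve will cover cell-free media before and after a hold under reactor conditions, leaving thirty-six for outlets and calibration. For each reactor I'll multiply its own inlet-minus-outlet difference by the perfusion rate, subtract the chemical loss rate, and divide by viable cell density.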